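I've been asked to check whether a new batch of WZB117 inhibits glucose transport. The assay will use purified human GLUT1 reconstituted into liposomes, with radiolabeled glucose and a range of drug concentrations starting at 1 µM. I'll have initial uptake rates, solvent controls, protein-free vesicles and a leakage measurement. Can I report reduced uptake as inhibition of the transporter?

I'd hesitate if this were a functional readout in living cells. Activated human CD4+ T cells, in short serum-free experiments, respire less with just 1 µM of this compound, though fully blocking their glycolysis requires 100 µM. Because labs' findings differ, I'd check both pathways across doses in any such cells I used. My vesicles contain only lipid and transporter, so there is no respiration to disturb. I'll subtract protein-free uptake, confirm the vesicles stay sealed, and report any reduction relative to solvent as GLUT1 inhibition.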